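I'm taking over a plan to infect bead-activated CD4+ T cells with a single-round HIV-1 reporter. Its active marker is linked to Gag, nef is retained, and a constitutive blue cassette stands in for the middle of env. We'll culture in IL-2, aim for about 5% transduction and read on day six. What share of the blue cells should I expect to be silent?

A piece has been swapped out because one of its functions is unwanted. Any other function relying on that piece could fail with it. That happens with TDP43, where stripping out aromatic residues to prevent droplets also removes two that separately help RNA splicing.

Here the unwanted function is envelope, and the bystander is expression of Tat and Rev, whose intron now holds a promoter cassette. If both run short, a large majority of blue cells could stay silent, and I'd mistake a weak reporter for frequent latency. Labs don't all find this, so I can't assume a figure.

I'll transfect the reporter alongside its parent and check spliced tat/rev RNA against gag. For the real estimate, I'll get a version with its cassette downstream of both second exons, even though Nef goes. Our low dose will also favour silence, which declines as inoculum rises, so I'll titrate both versions and compare them at equal percentages of blue cells.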